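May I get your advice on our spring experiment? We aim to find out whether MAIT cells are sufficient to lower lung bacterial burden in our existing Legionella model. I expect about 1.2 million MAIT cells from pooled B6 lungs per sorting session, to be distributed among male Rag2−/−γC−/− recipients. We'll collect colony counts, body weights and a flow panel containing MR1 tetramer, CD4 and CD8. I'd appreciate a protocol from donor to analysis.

Give the recipients a brief course of both anti-CD4 and anti-CD8 in the first week. Without it, conventional T cells make up close to a tenth of the graft by two weeks, even from a sort over 99% pure, and a lower burden could be their doing.

Don't withhold the antibodies to protect MAIT cells bearing those coreceptors. Treatment leaves conventional cells undetectable, yet CD4+, CD8+ and double-negative MAIT cells all appear in the established graft, and eventual MAIT frequency is little altered.

1. Prime your B6 donors by the intranasal route with Salmonella vaccine strain BRD509 at 10^6 CFU. Take their lungs a week later.
2. Collect live CD45+ CD3+ MR1–5-OP-RU tetramer+ cells and deliver 10^5 intravenously to each host. Your expected yield covers twelve at most.
3. On day 2, inject GK1.5 against CD4 and 53.762 against CD8, at 0.1 mg apiece, intraperitoneally. Give a second and final dose on day 5 or 6.
4. Put a group without cells through the same injections. Antibodies alone have no apparent effect on weight loss or survival in this infection, but colony counts need their own control.
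5. Let the graft stabilise until two weeks after transfer, then begin your usual experiment.

Spend your first sort on a pilot, treating some recipients and leaving the others untreated. At two weeks, make sure that treatment has removed tetramer-negative T cells, and compare each MAIT subset in absolute numbers. Finding a subset doesn't prove that none of its cells were killed, and percentages after expansion might not reveal a deficit. Before interpreting absent CD4 or CD8 staining as loss, exclude masking by the injected antibody.

If you still see contaminants, improve the sort or depletion. If subset counts drop, you can try adjusting the dosing or report the changed composition. Otherwise, take treated grafts into the burden experiment and analyse CD4+, CD8+ and double-negative MAIT cells alike.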